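Bleaching around leaf veins is meant to tell botanists whether a silencing RNA moves between cells. Yet mutants with faulty movement can still bleach, probably because the RNA also travels through sap and through channels that the mutation largely spares.

Likewise, calcium signals in fly axons are taken to report firing. After days of expressing a foreign sodium channel, they can look normal with spikes nearly gone, probably because slow voltage changes admit calcium. Each signal probably has a second source.

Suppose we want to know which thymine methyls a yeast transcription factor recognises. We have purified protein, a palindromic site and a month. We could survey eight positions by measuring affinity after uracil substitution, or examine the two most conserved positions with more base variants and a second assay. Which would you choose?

The survey takes something away and watches a single endpoint, which any backup could hold steady. Affinity is our bleaching, and a rearranged complex would be our sap. We might dismiss a methyl that the factor really uses. For this protein that's only a suspicion, but the survey can't test it.

So take the second option. In one phage repressor, uracil barely affects binding at a recognised methyl, apparently because the complex adjusts. Measure Kd with T:A, U:A, C:G and 5-methyl-C:G, then footprint each duplex with DNase I, free and bound. If methylating cytosine restores binding with a normal footprint, you have support for recognition, whatever uracil says.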